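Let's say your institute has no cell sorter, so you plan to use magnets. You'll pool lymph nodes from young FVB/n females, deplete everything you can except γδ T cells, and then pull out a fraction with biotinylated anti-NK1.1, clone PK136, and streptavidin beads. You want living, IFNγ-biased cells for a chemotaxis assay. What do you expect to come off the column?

You'll probably enrich IL-17-biased cells. Beads follow the antibody, and while PK136 prefers CD27⁺, IFNγ-biased cells in C57BL/6J, it prefers the CD27⁻ subset in FVB/n.

So borrow a benchtop analyzer first. Stimulate some cells and stain NK1.1, CD27, IFNγ and IL-17A together. Are the CD27⁺ cells more often IFNγ producers, and less often IL-17A producers, than γδ cells overall? I can't promise you the purity or yield of a CD27 separation in this strain. But if the answer is yes, try capturing with anti-CD27 and skip the NK1.1 step.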